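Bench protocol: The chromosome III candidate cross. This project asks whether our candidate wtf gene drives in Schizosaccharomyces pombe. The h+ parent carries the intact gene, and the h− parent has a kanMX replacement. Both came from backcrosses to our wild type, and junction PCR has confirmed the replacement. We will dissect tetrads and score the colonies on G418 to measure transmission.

1. Before mating, list the paralogs whose proteins most resemble the candidate's poison. Favor those lacking the short poison transcript or its start codon near exon 2. Gene conversion during our backcrosses could have turned one into a matching antidote, which junction PCR would never reveal.
2. Sanger-sequence these genes in full, plus the target locus, from both the h+ and h− parents. Place primers in unique flanking DNA so that you read the right copy.
3. Compare the alleles with each other, the reference and the candidate. Copied last-exon tracts, changed repeat numbers and altered C-termini all mark possible suppressors.
4. Remove any suspect from both parents, and dissect crosses with and without it. A true suppressor raises the G418-resistant share toward half, and this comparison is needed because matching alleles do not always protect.
5. If drive is still absent, integrate one copy of the candidate into a divergent isolate and test it against an empty-vector control before calling it inactive. Our screen cannot detect suppressors outside the family.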